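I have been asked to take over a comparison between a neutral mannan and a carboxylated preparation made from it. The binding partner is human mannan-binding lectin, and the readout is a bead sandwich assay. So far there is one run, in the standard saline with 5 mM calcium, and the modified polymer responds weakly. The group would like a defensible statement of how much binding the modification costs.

What matters most is whether that cost changes with calcium. At 5 mM, the carboxylated polymer can look unduly poor, and 30 mM or more can bring back part of its signal. It is tempting to argue that submicromolar carboxylate cannot use up millimolar calcium. That is true, but it leaves local association, screening and conformational change open, so I have to measure.

First, I will prepare 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 at pH 7.4, with 5, 30 or 100 mM CaCl₂. Beads will stay at their assigned level during capture, washing and detection.

Second, both polymers get twofold dilutions from 100 ng/mL in every buffer. Neutral mannan can saturate near 3 ng/mL, so I must go well beneath that. Each buffer needs blanks, and EDTA in excess of calcium should abolish binding.

Third, I will subtract blanks, choose an unsaturated signal both curves reach, and calculate R as the carboxylated concentration divided by the neutral concentration at that signal. If R drops as calcium rises and the neutral curve holds still, the buffer caused some of the deficit.

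Fourth, my main comparison goes at the lowest level where R stops changing, with extra levels if required. Only that residual gap counts as beyond calcium's reach. I will report the entire series.

Fifth, CaCl₂ contributes three times its molarity to ionic strength, so I will run 5 mM calcium with 75 mM additional NaCl beside the 30 mM condition. Matching recovery would point to general screening.

Before suggesting fragmentation, I will measure molar mass by size-exclusion chromatography with light scattering. Several degrees of oxidation would also help interpret the residual gap.

Finally, I will state the limits. Sandwich signal is not affinity per residue, and the evidence covers one lectin and one mannan type. High calcium is diagnostic, so any physiological claim needs a run near 1.2 mM free calcium.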